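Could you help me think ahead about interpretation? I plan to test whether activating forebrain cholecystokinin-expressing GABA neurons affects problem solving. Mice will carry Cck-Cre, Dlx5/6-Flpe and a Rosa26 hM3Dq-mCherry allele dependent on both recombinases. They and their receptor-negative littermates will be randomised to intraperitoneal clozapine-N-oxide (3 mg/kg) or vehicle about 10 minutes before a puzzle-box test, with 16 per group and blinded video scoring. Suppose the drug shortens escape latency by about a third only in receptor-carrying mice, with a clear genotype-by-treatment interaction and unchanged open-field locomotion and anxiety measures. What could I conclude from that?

Escape latency reflects how quickly a mouse overcomes the obstacle, but also its speed and its aversion to the bright arena. A one-third reduction through speed or anxiety alone would probably show in the other measures, which are unchanged.

Clozapine formed from clozapine-N-oxide could act on native receptors. If that were responsible and the targeted neurons contributed nothing, receptor-negative littermates would improve too. A transgene effect alone would appear under vehicle as well. The interaction argues against both.

The remaining concern is cell identity. Expression requires both Cck-driven Cre and Flpe in the forebrain GABA lineage, which excludes the many cholecystokinin-expressing pyramidal cells. Recombination is permanent, so some labelled cells may express cholecystokinin weakly or only during development, and the population spans several interneuron subtypes. Overturning the attribution would require predominantly wrong targeting, which is unlikely with these drivers. Missing some intended neurons would tend to weaken the effect and could not create it. Routine mCherry and Cck co-labelling would document coverage.

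The supported conclusion is that acute activation of the genetically defined forebrain cholecystokinin GABA population improves puzzle-box performance, shortening escape latency by about a third, consistent with better problem solving. This does not identify the responsible region or subtype, or show that these neurons are normally required.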